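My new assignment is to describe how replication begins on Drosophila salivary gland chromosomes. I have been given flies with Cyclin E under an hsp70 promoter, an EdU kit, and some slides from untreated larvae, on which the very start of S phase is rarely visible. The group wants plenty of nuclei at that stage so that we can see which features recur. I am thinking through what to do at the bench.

How closely these nuclei start together depends on the pulse temperature. My habitual 37 °C would delay and spread their entry, likely because it blocks transcription and cells rebound unevenly. So I'll give 30 minutes at 35 °C, move the larvae to room temperature, and take glands 70–90 minutes afterward. I need animals almost ready to pupate, or ongoing endocycles will mask the induced round. The mechanism is unproven and stocks may vary, so I'll confirm early labeling patterns with a short time course against untreated siblings.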